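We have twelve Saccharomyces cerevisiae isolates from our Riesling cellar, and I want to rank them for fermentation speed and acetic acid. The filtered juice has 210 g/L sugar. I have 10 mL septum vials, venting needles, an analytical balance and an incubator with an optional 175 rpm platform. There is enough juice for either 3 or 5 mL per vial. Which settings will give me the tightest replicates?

Use 5 mL per vial with the platform switched off, the most repeatable combination tested. Shaking loosens agreement, probably by aerating the juice. At 5 mL it tends to depress acetic acid, while at 3 mL it sends acetic acid and acetaldehyde well beyond anything normal for wine. Average CO2 curves can still match bigger shaken vessels, so they offer no reassurance.

Pitch 2 × 10⁶ viable cells/mL, vent the tight caps with 26G needles, and weigh two or three times daily at 24 °C. Convert losses to g/L and smooth them (loess, span 0.45). Your theoretical CO2 is 0.482 × 210, about 101 g/L. Rank by times to 35%, 50% and 80% of that, subtracting the time to 2 g/L. Compare acetic acid once sugar falls below 1.5 g/L.

Experience elsewhere is mixed, so first try four isolates, still and shaken, with six vials each per condition. Compare within-isolate coefficients of variation (100 × standard deviation / mean) for kinetics and metabolites separately, and keep the condition that scores lower.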